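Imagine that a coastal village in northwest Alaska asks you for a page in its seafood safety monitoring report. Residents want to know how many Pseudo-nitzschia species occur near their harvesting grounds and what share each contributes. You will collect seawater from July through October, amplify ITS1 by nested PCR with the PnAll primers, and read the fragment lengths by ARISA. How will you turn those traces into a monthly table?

A peak tells you the length of something the primers amplified, and these primers reach beyond Pseudo-nitzschia. In Alaskan seawater and sea ice, the nested assay commonly gives a 190 bp peak from Fragilariopsis oceanica, probably because its sequence matches the primers perfectly. Count that peak and you give the village a false species. If it holds half the signal, you also halve every true proportion.

So classify before you count. Calibrate against sequenced products, since raw sizes can run about 4 bp short. Keep 1 bp resolution and sequence your common peaks. Then name them: 142 is P. pungens, 147 is P. obtusa, 168 is P. delicatissima, 178 is P. arctica and 180 is P. granii. Both 150 and 151 are P. seriata and count once, though length alone cannot rule out P. australis at 150. Put 190 under F. oceanica. Give anything else no name, not even a genus.

Now, as your first attempt, count just the confirmed Pseudo-nitzschia species and divide each one's signal by the total for those species. Do the sums again with every peak, and compare the values and trends. Watch changes in water conditions, because the F. oceanica share tends to rise in colder, saltier water and can mimic an ecological pattern. If little moves, your conclusions don't depend on the choice.

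You might ask whether this is sure to give the true composition. You can rely on F. oceanica not belonging in the count, and on its removal leaving the ratios among true species unchanged. The confirmed-only calculation is worth trying first, but it may undercount the genus, because some unnamed peaks could be real Pseudo-nitzschia. That is why you show them. Give the village a table headed "confirmed species only", with one extra column for F. oceanica and another for unassigned peaks, each as a percentage of total signal.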